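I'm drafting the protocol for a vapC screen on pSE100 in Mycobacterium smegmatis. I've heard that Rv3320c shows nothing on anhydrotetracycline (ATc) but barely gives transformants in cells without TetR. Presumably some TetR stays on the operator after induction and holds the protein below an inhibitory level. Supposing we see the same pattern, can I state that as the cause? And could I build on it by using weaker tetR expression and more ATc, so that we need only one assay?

No on both counts. The pattern itself is real: Rv3320c is negative on induction, while its transformation yield in TetR-free M. smegmatis is down a thousandfold or more. Residual repression is a plausible reason. For another VapC, Rv2546, induction gives less protein than leaving out TetR does. But the assays also differ in the state of the cells, and bacteria establishing a plasmid after electroporation could simply be more vulnerable. Write that residual repression may explain the difference.

Nor should you rely on your shortcut. Weaker tetR expression with up to 200 ng/mL ATc appears to miss Rv3320c too, although that is less secure than the main observation. The following plan works under either explanation.

1. Electroporate every construct into cells lacking TetR, and give a parallel aliquot an equal amount of empty pSE100.
2. Calculate each construct's colonies per microgram, divided by the same figure for empty vector. Inhibitors come out at about one thousandth or less. Other constructs can come out near one tenth, so don't count that as a hit.
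3. Use the same tubes of DNA to transform TetR-carrying cells, and select without ATc. A normal yield shows that the preparation is sound.
4. Spot tenfold dilutions of these transformants on agar containing 0 to 50 ng/mL ATc. If you also induce in broth, sample within hours, since counts can recover by the next day.
5. For any negative that matters to your argument, sequence the promoter and insert from transformants. Compare tagged protein with a known inhibitor on a Western blot, because some proteins stay scarce even without repressor.

Describe double negatives as negative at the expression achieved, since they may still inhibit in another expression system. Keep both assays in the protocol, and if Rv3320c behaves as expected, report it as inhibitory by transformation without TetR.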